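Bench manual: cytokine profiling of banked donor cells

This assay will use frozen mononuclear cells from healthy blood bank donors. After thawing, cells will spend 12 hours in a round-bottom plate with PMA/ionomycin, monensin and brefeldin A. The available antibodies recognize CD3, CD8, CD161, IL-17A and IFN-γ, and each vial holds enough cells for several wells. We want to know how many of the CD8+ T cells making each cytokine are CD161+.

Establish when to add anti-CD161 before committing the bank. This culture decreases the share of CD8+ T cells that stain for it at the surface, so a conventional stain can score originally positive producers as negative. Adding it after permeabilization detects more cells, but the little evidence available concerns fresh samples in treated HIV. Our thawed healthy cells need their own check.

1. Plate two stimulated and two unstimulated wells per donor, plus controls. Mark one of each pair "early" and the other "late". This layout is the key step, because it separates the effect of stimulation from that of staining order.
2. At harvest, apply viability dye so that dead cells can be excluded. Label surface CD3 and CD8 everywhere, and CD161 (clone DX12) in the early wells only.
3. Treat with Foxp3/transcription factor fixation and permeabilization buffers to open the cells. Then block Fc receptors to reduce unwanted binding.
4. Put DX12 into the late wells and both cytokine antibodies into all four. The cytokine stain works in 30 minutes at 4°C, protected from light. IL-17A needs its own antibody because CD161 frequency says little about its production.
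5. Clear free antibody with two permeabilization buffer washes, then run the plate.
6. Draw boundaries from fluorescence-minus-one wells. Check a population that ordinarily lacks CD161 too, since omitting an antibody cannot test its specificity.
7. Work out how far stimulation lowers the CD161+ percentage in the early wells, then in the late wells. Extra positives alone do not justify switching.

Even a successful late stain does not establish which producers began as CD161+, so projects asking that must sort before culture. For this assay, stay with early staining if it shows no drop. Choose late staining if it restores signal and lessens the drop without lifting the negatives, and record "combined surface and intracellular CD161". Otherwise, take the CD161 measurement from an aliquot before stimulation.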